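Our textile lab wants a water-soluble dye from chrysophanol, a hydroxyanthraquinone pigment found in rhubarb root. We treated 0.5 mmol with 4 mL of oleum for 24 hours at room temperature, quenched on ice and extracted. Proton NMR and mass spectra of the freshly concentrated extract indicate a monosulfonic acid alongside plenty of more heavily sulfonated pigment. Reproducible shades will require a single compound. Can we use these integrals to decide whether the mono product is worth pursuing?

Those integrals describe one moment, and they may badly understate what you can isolate. Sulfonic acid groups on hydroxyl-rich rings can come off again after the oleum is removed. In the closely related pigment emodin, the di- and trisulfonated forms both disappear within about three hours in acetonitrile/hexane at room temperature, and essentially one monosulfonic acid remains. Arguments from crowding and activation suggest which group leaves first, but they cannot predict where the loss ends.

This behavior is established only for emodin. Chrysophanol has one fewer hydroxyl group and could react more slowly or stop elsewhere, so test it as follows.

1. Prepare fresh crude in the same way, extracting with ethyl acetate and drying only routinely. Leave it acidic, because residual acid and moisture may promote the hydrolysis.
2. Obtain an immediate spectrum with a known amount of internal standard, and log how long ago you quenched.
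3. Stir the whole batch in acetonitrile/hexane without heating.
4. After one hour and again after three, examine the upper layer, the lower layer and any solid. Otherwise, precipitated dye could be counted as converted dye.
5. Calculate mole fractions from xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is the number of protons behind it. Use the standard to verify that the absolute amount of mono product rises.
6. Continue sampling if the heavier products are still declining. Purify when they have gone, or earlier if chrysophanol itself begins to build up. Silica with 10:1 ethyl acetate/ethanol is a starting point to check by TLC.
7. Determine the substitution site by two-dimensional NMR.

Judge the route by the composition at the end of this time course. If the ratio stays flat, you will need a separation or milder sulfonation conditions after all.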